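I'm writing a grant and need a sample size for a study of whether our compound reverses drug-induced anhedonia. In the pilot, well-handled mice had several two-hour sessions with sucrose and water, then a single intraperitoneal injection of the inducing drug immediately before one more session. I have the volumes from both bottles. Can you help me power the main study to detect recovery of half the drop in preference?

A calculation from that drop could leave you badly underpowered, because some of it may have nothing to do with reward. An unfamiliar injection, even of saline, can increase water drinking enough to remove roughly twenty preference points with sucrose intake unchanged. If the true drug effect is half your estimate, you need about four times as many mice at the same variance.

The evidence for this response is narrow, so inspect your pilot's water volumes and measure the response to vehicle. To get a clean estimate, record three or four uninjected sessions, correcting for drip. Then inject vehicle just before sessions on consecutive days until dosing, as alternate days may not settle the response. Judge progress by water intake, provisionally requiring three successive injected sessions with water and preference in their uninjected ranges.

Repeat the pilot with concurrent vehicle controls, using the last vehicle sessions as baseline, and confirm that sucrose intake actually falls. For 80% power at two-sided 5% significance, use approximately 16 × (SD / d)² mice per group, where d is half the vehicle-adjusted drop and SD is the standard deviation of individual changes.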